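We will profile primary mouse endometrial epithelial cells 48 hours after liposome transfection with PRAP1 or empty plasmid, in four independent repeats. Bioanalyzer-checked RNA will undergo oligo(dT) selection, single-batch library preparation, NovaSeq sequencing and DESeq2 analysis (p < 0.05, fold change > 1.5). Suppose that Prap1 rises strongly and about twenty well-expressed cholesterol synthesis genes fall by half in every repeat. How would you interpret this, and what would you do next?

Twenty cholesterol synthesis genes falling together points towards their shared regulator, SREBP2. Liposomes can disturb sterol balance, but both arms receive them, so that should cancel at matched DNA and reagent doses. Abundant Prap1 RNA also takes up reads, but DESeq2 normalisation handles this, and it would not selectively halve one pathway.

What may not cancel is the plasmid preparation or the burden of making a secreted protein. Unequal interferon induction, for example, can suppress sterol synthesis. An effect this large should leave obvious interferon or ER stress signatures, which you can check in the same data. Without them, that explanation is unlikely.

I would read this as a real, coordinated reduction in cholesterol synthesis transcripts after PRAP1 overexpression, probably through lower SREBP2 activity. It does not yet show reduced synthesis or direct regulation. Next, check adjusted p-values and Ldlr and Insig1, confirm PRAP1 protein, and measure nuclear SREBP2, cellular cholesterol and labelled acetate incorporation, including an unrelated secreted protein as a control. Measure transfection efficiency too: halving bulk expression with fewer than half the cells transfected would imply effects on neighbours, making conditioned medium worth testing.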